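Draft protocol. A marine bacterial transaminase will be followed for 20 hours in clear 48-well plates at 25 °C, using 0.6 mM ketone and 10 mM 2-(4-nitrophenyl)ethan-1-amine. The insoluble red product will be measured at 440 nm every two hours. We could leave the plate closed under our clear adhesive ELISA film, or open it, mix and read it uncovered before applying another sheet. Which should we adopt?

Comments. Both options try to quantify a solid with a light beam. Loose particles obscure the beam unpredictably, while particles stuck to a cover are lost whenever it is changed. Mixing would therefore leave you with an opaque sample of uncertain bias, and each discarded sheet could lower later readings, making the enzyme seem to fade.

Keep the plate closed, but also incubate it upside down, since an upright plate still gives a suspension. In 96-well plates under PCR film, this precipitate gathers on the adhesive as a transparent, quantifiable layer. Your wider wells and different film may behave similarly, but that needs testing.

1. Seal a trial plate of 0.1–1.0 mM pyruvate standards, and shake it inverted, with liquid touching the adhesive, until the reactions finish.
2. Check for leaks and a linear response. If either check fails, move to 200 µL in 96-well plates with optically clear PCR film.
3. Seal the samples, take a baseline, and shake film side down.
4. Every two hours, read upright through the original film, then invert again without opening.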